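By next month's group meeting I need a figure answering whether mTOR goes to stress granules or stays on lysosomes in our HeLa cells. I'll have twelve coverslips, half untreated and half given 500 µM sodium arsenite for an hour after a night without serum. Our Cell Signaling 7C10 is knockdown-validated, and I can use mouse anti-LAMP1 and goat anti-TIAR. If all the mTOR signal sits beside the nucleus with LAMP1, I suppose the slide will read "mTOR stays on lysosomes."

That headline would go further than the stain allows. Under these conditions 7C10 stains HeLa late endosomes and lysosomes, mostly bunched by the nucleus, but another mTOR antibody stains granules outside the bunches. Our validation is no safeguard, because it vouches only for what 7C10 does show.

I therefore want an antibody for each pool: 7C10 read against LAMP1, and one with reported granule mTOR staining read against TIAR. Santa Cruz sc-1549-R looks the likely one to get.

Both are rabbit, so they can't share a coverslip with our secondaries. I'll fix all twelve in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100, and give three coverslips per condition to each antibody, with both markers throughout. If only one stains granules, I'll present that as an antibody-dependent result and make no claim of absence.

The granule staining might be a cross-reaction, though Raptor going there too favors real mTOR, so I'll add an mTOR knockdown if my answer hangs on it. The slide gets two rows of images, each headed by its antibody.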